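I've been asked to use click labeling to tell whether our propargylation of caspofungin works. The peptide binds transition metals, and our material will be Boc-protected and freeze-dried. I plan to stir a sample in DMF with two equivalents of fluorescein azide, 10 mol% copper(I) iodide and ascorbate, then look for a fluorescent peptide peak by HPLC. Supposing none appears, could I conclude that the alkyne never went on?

The ratio bothers me. My test relies on a small amount of catalyst, and the thing being tested is both more plentiful and able to bind it. Whenever that is so, the sample may switch off its own detection, and a blank looks the same as an absence.

Here I'd have ten peptides for each copper. Boc covers the amines, but leaves a cluster of hydroxyls and amides. The error would run one way, towards a false negative, and I might discard a good batch and rework a synthesis that was fine.

So no, I couldn't conclude that. Even protected, propargylated caspofungin can give no product without a ligand, probably because the rest of the molecule sequesters copper. Other labs' results are mixed, so I need to check ours.

I'll include 2,2′-bipyridine from the first attempt. My starting guess is 0.2 equivalents premixed with 0.2 of copper iodide, plus 0.4 of ascorbate, under argon. After two hours I'll use LC-MS to look for both the alkyne's mass and the product's, warming to 60°C if conversion is slow. If it stalls, I'll click a simple alkyne with and without the peptide. Inhibition by the peptide would point to trapping, and I'd try more copper-bipyridine before judging the batch.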